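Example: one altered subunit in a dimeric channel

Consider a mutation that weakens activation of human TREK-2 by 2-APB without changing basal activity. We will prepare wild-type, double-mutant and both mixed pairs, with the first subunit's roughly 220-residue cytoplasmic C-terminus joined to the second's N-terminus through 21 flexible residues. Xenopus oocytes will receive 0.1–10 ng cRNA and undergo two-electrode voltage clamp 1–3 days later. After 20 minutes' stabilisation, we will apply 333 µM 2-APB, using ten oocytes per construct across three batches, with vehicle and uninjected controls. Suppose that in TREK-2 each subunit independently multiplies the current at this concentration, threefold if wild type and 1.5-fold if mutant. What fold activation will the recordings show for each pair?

Joining the subunits could alter activation if the tether were taut enough to restrict gating movements. Here, 21 flexible residues follow a largely disordered tail of roughly 220, giving ample slack to span the few nanometres to the next N-terminus. All four constructs also share the same linkage, so it should not distort their comparison.

Because the subunits act independently, their factors multiply, and their order makes no difference. Dividing each oocyte's current in 2-APB by its own baseline removes differences in expression.

The recordings will therefore show about **9-fold activation for the wild-type pair** (3 × 3), **4.5-fold for either mixed pair** (3 × 1.5) and **2.25-fold for the double mutant** (1.5 × 1.5).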